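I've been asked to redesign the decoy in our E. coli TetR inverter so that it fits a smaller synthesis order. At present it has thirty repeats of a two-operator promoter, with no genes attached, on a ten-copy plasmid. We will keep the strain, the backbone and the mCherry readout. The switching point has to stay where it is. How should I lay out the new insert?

The easy saving is to discard everything except the binding sites. But then I'd be changing their environment while trusting their number to preserve the behaviour. Flanking DNA can recruit other proteins and sets the distance between sites, so deleting it can change how much each site captures.

What I'd be deleting here lets polymerase initiate, gene or no gene. Perhaps that gets in TetR's way, although nobody has proved it. The direction is known regardless: sixty bare operators will tie up more TetR than my sixty within promoters. The inverter would need more inducer to make enough TetR to switch, and I'd have lost the one property I was told to keep.

So I need fewer sites, and there's no established ratio to tell me how many. I'll try 10, 20, 30 and 45 operators, using varied 10–30 bp spacers, no sigma factor binding elements and a final terminator. I'll titrate them alongside the original and the empty backbone, extending to higher doses than usual. Then I'll plot fitted midpoint against count, and take the shortest array that matches the original's switching point with adequate fold induction.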